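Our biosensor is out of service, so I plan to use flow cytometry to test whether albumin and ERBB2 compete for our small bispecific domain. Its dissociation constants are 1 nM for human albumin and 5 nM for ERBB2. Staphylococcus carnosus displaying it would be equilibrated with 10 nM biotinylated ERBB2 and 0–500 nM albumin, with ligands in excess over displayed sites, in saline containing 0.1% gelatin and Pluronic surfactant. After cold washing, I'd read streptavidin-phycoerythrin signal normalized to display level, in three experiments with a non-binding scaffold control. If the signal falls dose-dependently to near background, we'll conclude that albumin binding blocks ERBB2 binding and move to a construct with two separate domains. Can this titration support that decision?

The first thing to check is whether your concentrations would reveal competition. Without albumin, 10 nM ERBB2 at a dissociation constant of 5 nM should occupy about two thirds of the sites. If binding is mutually exclusive, the signal should halve at around 3 nM albumin, and occupancy should fall to about 0.4% at 500 nM. If both bind independently, it should stay roughly flat. Those outcomes are far apart, and with equilibration and ligand excess, neither order of addition nor depletion should blur them.

Could something else remove the signal? Your buffer uses gelatin and Pluronic, so there is no albumin blocker occupying the domain beforehand. The top albumin concentration is only about 0.03 mg/mL against 1 mg/mL gelatin, making a general protein effect implausible. Albumin is not expected to sequester ERBB2, and free albumin is washed away before detection. Normalization accounts for differences in display, while the non-binding scaffold defines background sticking to the cells.

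Washing does take the system out of equilibrium, and some ERBB2 may dissociate even in the cold. However, a similar fractional loss across samples would shrink the signal without creating an albumin dose response. If albumin itself accelerated that loss enough to reach background, that would be real interference with holding both ligands.

The titration won't distinguish overlapping sites from a steric clash or a conformational effect, but your decision doesn't depend on that. Each would mean that this single domain cannot hold ERBB2 effectively while albumin is bound. Plasma albumin is also about a thousand times higher than your top concentration, so you would not expect the problem to ease in use.

Yes, a dose-dependent fall to near background would support moving to two separate domains. Run the titration as planned.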